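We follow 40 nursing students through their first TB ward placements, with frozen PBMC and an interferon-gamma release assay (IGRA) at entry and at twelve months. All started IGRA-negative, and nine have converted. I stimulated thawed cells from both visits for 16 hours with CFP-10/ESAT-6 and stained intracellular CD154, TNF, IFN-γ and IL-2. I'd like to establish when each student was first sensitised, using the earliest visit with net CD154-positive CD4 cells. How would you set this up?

I would date sensitisation by the first cytokine response. CD154 could make many students appear sensitised at entry and then show little change at conversion, because its net value still contains background noise and any non-specific activation.

At each visit, count CD4 cells producing TNF, IFN-γ or IL-2, along with total CD4 cells, in the peptide and control wells. Analyse those counts with MIMOSA, a Bayesian mixture model, or substitute one-sided Fisher's exact tests corrected by Benjamini–Hochberg. Mark a visit positive when it clears two hurdles: a false discovery rate of 0.01 or below, and a peptide frequency at least three times the control. Take the earliest such visit as the first detected response. New converters can respond weakly, so a few of your nine may not pass.

Experience with CD154 differs among labs and the supporting data are few, but your paired samples let you check. Plot both readouts across visits for converters and non-converters. A useful marker should rise in the former and stay low in the latter. Meanwhile, report cells expressing only CD154 separately, leaving their meaning open.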